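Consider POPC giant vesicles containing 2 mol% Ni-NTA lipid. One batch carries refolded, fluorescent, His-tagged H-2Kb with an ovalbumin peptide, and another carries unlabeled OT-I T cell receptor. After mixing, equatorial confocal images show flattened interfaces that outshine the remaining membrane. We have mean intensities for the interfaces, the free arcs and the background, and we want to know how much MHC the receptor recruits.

Begin with what a pixel collects. After background subtraction, a membrane with protein density c gives intensity kc, where k depends on the dye and microscope. The free arcs therefore give I(A) = kc(A) and I(B) = kc(B).

An interface contains two unresolved membranes. If binding traps an additional density b, then

I(contact) = k[c(A) + c(B) + b].

Dividing removes k:

R = I(contact) / [I(A) + I(B)] = 1 + b / [c(A) + c(B)].

Thus doubled brightness between equally coated vesicles means that nothing was trapped.

Crucially, b does not identify what did the trapping. Attributing it to the receptor assumes that b vanishes without receptor. Yet refolded, labeled class I MHC can bind itself across a contact, perhaps because membranes align molecules and let weak bonds cooperate.

That term must therefore be measured. Determine R for H-2Kb vesicles alone at identical loading in at least three preparations, checking that a lipid dye and CD58 alone stay near 1. Then mark the receptor vesicles with a distinct lipid dye and calculate R separately for MHC–MHC and MHC–receptor pairs. Only the latter address recruitment by OT-I.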